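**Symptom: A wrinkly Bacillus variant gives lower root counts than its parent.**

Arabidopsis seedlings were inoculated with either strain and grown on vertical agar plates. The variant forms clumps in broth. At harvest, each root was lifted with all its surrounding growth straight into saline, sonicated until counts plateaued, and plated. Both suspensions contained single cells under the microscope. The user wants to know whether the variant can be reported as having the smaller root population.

**Assessment:** Clumping strains get undercounted when a thick root biofilm shears off in a rinse and is thrown away. That situation calls for before-and-after images and a test of spread to a sterile seedling. These roots went directly into the sampling tube with their growth, so nothing was discarded, and the cells were fully separated before plating.

**Action:** Compare mean log colony-forming units per millimeter of root in the normal way. If the gap is clear across replicate seedlings, report that the variant has the smaller population under these conditions.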